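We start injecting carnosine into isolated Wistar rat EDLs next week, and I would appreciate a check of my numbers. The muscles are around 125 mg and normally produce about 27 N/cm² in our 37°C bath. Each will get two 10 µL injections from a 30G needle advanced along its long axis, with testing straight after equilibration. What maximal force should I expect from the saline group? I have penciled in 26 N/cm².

Plan on about 19 N/cm², which is 0.7 × 27. Thin as the needle is, two lengthwise insertions remove nearly a third of an EDL's maximal force. Dry insertions do the same, so injecting less saline is unlikely to restore it.

This estimate has little replication behind it. Verify it with time-matched untreated, needle-only and saline muscles at 100–200 Hz, since twitches can appear normal. The last two groups should roughly agree, with untreated muscles near 27. Keep the tracks identical, and measure carnosine's effect against saline.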